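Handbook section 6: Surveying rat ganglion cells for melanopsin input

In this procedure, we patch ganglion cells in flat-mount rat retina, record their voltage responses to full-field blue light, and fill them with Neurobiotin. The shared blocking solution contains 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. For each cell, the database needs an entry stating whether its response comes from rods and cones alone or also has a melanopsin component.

Add 1 μM ACET before making that entry. In mouse, the shared solution can leave OFF signaling partly intact, probably because GluK1-containing kainate receptors on OFF bipolar cells are incompletely blocked. ACET antagonizes these receptors. The evidence is narrow and labs disagree, so use these steps to find out whether rat behaves similarly.

1. Record in control medium, using 15-second steps from about 11 to 13.5 log photons/cm²/s. This range brackets the melanopsin threshold. Repeat the series at every stage.
2. Apply L-AP4 alone, even to apparent ON cells, because it can unmask OFF input and reverse their response.
3. Add D-AP5 and DNQX. Be prepared for a small, lasting hyperpolarization and perhaps an offset burst, since light withdraws any excitation that remains in darkness.
4. Add ACET. This is the decisive stage, and the only one at which you should predict a nearly flat trace from a cell with OFF input and no melanopsin drive.
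5. Hold other cells in the three drugs for equally long, because slow wash-in could mimic an ACET effect.
6. Subtract baseline from the voltage in the last five seconds of light, using the lower envelope to limit spike distortion. Examine the period after offset separately. Neither lost transients nor quiet population spike recordings prove blockade, since hyperpolarization can persist with both.
7. Enter probable OFF leakage if the response is hyperpolarizing, changes little with intensity and is mostly removed by ACET.
8. Enter probable melanopsin drive if a depolarization builds slowly, needs roughly 12 log photons/cm²/s, grows with intensity, fades over many seconds and survives ACET. Then examine melanopsin staining and tracer coupling, because the signal could be intrinsic or relayed.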